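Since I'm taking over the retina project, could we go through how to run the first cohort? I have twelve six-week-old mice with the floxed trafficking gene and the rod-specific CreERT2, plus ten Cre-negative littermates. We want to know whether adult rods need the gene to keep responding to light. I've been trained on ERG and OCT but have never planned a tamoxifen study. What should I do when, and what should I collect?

Record baselines, give tamoxifen to all 22 mice, and follow them with paired ERG and OCT. You're looking for whether responses fall before rods die, since degeneration alone will reduce the ERG.

1. This week, confirm genotypes and protocol approval, and exclude rd1 and rd8. Balance sexes across collection groups and have someone code the animals.

2. At seven weeks old, record baseline ERG and OCT, which also reveals any damage from leaky Cre. After overnight dark adaptation, run a scotopic series from about 0.001 to 10 cd·s/m², then photopic flashes as your cone control.

3. At eight weeks, inject 75 mg/kg tamoxifen intraperitoneally daily for five days, unless your line has an established regimen. Dissolve it at 20 mg/mL in corn oil at 37°C, protected from light, so a 20 g mouse gets 75 µL. Weigh daily and follow local rules for hazardous bedding.

4. Repeat ERG and OCT at two, four, eight and twelve weeks after dosing. Do ERG first and keep mice warm and corneas moist, since cooling lowers amplitudes and drying clouds the image.

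5. Collect four knockouts and three controls at two weeks, the same at the first clear ERG decline (or eight weeks), and the rest at twelve. Fix one eye for morphology and rhodopsin localization. Freeze the other retina to measure recombination and target protein, expecting some signal from other cell types.

6. Compare scotopic a-wave amplitude with outer nuclear layer thickness and outer segment length, averaging both eyes per mouse.

A smaller a-wave with preserved structure supports a functional requirement, while parallel declines suggest a role in maintenance or survival. If nothing changes, confirm protein loss and extend follow-up before collecting the last group. Outer segments take about ten days to renew, so normal early results mean little. Include tamoxifen-treated Cre-only mice in the next cohort to exclude Cre toxicity.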